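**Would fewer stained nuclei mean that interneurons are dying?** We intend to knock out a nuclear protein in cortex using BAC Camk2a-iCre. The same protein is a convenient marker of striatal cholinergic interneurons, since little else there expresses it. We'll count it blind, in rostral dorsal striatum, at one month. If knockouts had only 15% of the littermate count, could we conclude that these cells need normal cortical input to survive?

**Best answer:** You would be recognizing cells by the product of the very gene you've floxed, and trusting the driver to leave them alone. Drivers often delete more widely than their reputations suggest. Transient or misplaced Cre expression is enough, and thinly scattered cells get overlooked when the tissue around them is full of recombined neighbors. Any cell affected in this way drops out of the count while remaining in the tissue.

For you, a living interneuron without the gene would look exactly like a missing one. You would overestimate death, and might report massive degeneration where there is none.

Your hypothetical number is just what deletion alone predicts. BAC Camk2a-iCre isn't restricted to projection neurons: it also recombines in roughly 80% of striatal cholinergic interneurons. An efficiently deleted marker of those cells should fall to about 10–20% of the control count with no cell loss at all.

Add an independent marker, choline acetyltransferase (ChAT), and count it per square millimeter in matched sections from both genotypes. Verify the targeting by staining a Cre reporter cross for ChAT too. If ChAT density is preserved, report deletion in surviving neurons. If it falls, you still need to distinguish cell loss from reduced ChAT expression before claiming death.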